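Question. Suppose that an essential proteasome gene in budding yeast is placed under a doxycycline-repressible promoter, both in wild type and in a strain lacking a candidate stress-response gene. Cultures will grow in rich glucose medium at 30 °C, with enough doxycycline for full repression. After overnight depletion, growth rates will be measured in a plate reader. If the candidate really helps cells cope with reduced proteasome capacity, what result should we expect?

Model answer. The design removes as much as possible of a vital function and then asks which strain copes better. Coping probably depends on there being some function left to support. When too little remains, protected and unprotected cells can fail alike.

Full repression may leave so few working proteasomes that the candidate gene cannot help. We should therefore suspect that both strains will nearly stop growing, and that a true hypothesis will appear false. This is not certain, since it depends on how leaky the promoter is.

When silencing an essential gene supplies the stress, maximizing it can erase the difference being sought, so the knockdown should be titrated. Grow wild type across a wide doxycycline dilution series, holding starting density and depletion time constant. Choose two concentrations that slow growth clearly but modestly, and test both strains at these, at full repression and without drug. Confirm similar depletion, and express each growth rate relative to that strain's untreated rate. A masked sensitivity should appear as a larger fractional loss in the mutant under partial repression.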